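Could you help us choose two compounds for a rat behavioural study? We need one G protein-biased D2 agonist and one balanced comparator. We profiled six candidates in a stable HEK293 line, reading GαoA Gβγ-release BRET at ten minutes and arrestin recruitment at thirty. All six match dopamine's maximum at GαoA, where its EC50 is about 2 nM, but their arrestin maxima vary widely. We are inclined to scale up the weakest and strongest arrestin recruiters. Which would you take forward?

Profiles like these arise when efficient D2 coupling to GαoA lets a small amount of receptor activation saturate the sensor. Arrestin recruitment has little amplification, so it still exposes differences in efficacy. A weak, unbiased agonist, even one that looks inactive in cAMP, can therefore give 95-100% at GαoA with hardly any arrestin signal. Your proposed pair might differ only in efficacy, and you would wrongly attribute the rats' behaviour to bias.

I would postpone the scale-up until you have done the following.

1. Compare dopamine's potency at GαoA, Gαi1 and arrestin. A tenfold or larger advantage at GαoA suggests strong amplification. Labs have had mixed results, so check with aripiprazole too. If this weak agonist reaches dopamine's maximum, your six matching plateaus cannot establish equal efficacy.

2. Rerun the candidates up to about 10 µM, leaving fitted maxima free. Read everything at ten minutes, since unequal timing can turn binding kinetics into apparent bias. Keep GRK2 levels fixed.

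3. Rank efficacy from the Gαi1 or arrestin curves.

4. Fit each pathway globally with the operational model, Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. All agonists share the system maximum Em and slope n. A is concentration, τ is efficacy and KA is the functional dissociation constant.

5. Calculate Δlog(τ/KA) as candidate minus dopamine, then subtract the arrestin value from the G protein value, carrying the errors through. An undetectable response gives no bias estimate.

Choose a biased candidate whose difference is significantly positive with both GαoA and Gαi1. Pair it with one whose difference is near zero and whose Gαi1 efficacy is similar. If none qualifies, this set cannot test your hypothesis. Either compound may also act as a partial agonist in brain tissue.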